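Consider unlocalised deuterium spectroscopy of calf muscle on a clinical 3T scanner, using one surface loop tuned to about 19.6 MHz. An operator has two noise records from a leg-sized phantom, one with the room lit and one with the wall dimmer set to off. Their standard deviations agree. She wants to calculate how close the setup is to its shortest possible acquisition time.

Take a third record with the lighting isolated at its breaker, which may be in the technical room. Have facilities approve this and confirm that safety systems remain available.

The need follows from the addition of independent noise variances. Let B be the variance from everything except lighting, D that from drivers remaining energised, and L the extra from lit lamps. Then:

σ²(lit) = B + D + L

σ²(dimmer off) = B + D

σ²(breaker off) = B

Subtracting her two existing variances yields only L. The term D cancels however large it is, so their agreement says nothing about it. Only isolation reveals B.

Define R = σ(dimmer off)/σ(breaker off) = √(1 + D/B). Since signal-to-noise grows as the square root of the averages, matching breaker-off quality takes R² times as long. If D equalled B, scan time would double.

Experience comes from one 7T site, and D here could be zero. She should therefore repeat all three states without transmitting, with the door closed and loading, gain and bandwidth fixed. If R repeatably exceeds one, she should calibrate and acquire with the breaker off. Otherwise the dimmer suffices.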